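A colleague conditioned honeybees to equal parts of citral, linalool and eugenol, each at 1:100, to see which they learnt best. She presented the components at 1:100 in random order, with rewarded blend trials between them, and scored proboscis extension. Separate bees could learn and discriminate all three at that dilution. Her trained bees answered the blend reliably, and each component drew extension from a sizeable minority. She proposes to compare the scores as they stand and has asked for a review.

Testing at the training concentration misleads when the stimuli are strong enough for even weakly learnt components to draw about as many responses as the blend. The yes/no scores then bunch at a ceiling, and the remedy is to test all components about tenfold below the weakest training concentration.

Here, however, each component drew responses from only a sizeable minority of bees that reliably answered the blend. The scores have room to move in either direction, so no ceiling is concealing a better learnt component. The test concentrations are already matched, and her separate bees rule out a detection problem. Adding 1:1000 would cost time and might only push every response towards zero.

She should proceed as proposed. Using bees that kept responding to the blend, she should run Cochran's Q and then McNemar tests at 0.05/k. Comparing the three components with one another gives a threshold of about 0.017. Her report should include proportions and exclusions, avoid equating nonsignificance with equal learning, and confine any ranking to this blend.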